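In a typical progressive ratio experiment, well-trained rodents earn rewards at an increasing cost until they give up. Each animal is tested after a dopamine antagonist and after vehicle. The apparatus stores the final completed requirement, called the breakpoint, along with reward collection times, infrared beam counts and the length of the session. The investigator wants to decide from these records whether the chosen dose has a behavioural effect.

Suppose blockade multiplies trained performance by p and spontaneous movement by s. Breakpoint and collection speed both reflect p, so neither determines s. Under weak exposure, p can remain near one while s falls, and each therefore needs its own prediction.

Beam counts equal activity rate multiplied by time. For each beam, approximate s as (drug counts / drug minutes) / (vehicle counts / vehicle minutes). A ratio reliably below one indicates an active drug despite intact performance. This ordering has limited support, so estimate both quantities for each regimen.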